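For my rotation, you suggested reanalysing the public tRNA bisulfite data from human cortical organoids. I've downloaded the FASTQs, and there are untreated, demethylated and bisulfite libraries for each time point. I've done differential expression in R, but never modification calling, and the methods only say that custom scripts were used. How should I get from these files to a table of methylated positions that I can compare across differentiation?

Call m5C from the bisulfite libraries, as the fraction of reads retaining C at each reference cytosine. The other two help you spot artefacts, and comparing them reveals AlkB-sensitive marks such as m1A, m1G and m3C through mismatches. Take one sample all the way through first.

1. Make a sample sheet, checking replicates, adapters, UMIs and whether the bisulfite RNA was also demethylated. Extract any UMIs and trim with cutadapt, keeping reads of at least 20 to 25 bases.
2. Build a reference from GtRNAdb mature human tRNAs plus mitochondrial tRNAs, with introns removed and CCA added. Merge sequences that become identical after C-to-T conversion, recording each gene's original bases, and map coordinates to standard tRNA numbering.
3. Align with meRanT from meRanTK, which is designed for RNA bisulfite data. Bismark also works, but needs care with strand settings. Keep reads assigned to one merged group, and deduplicate only if you have UMIs.
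4. Count bases with meRanCall or Rsamtools pileup, raising any depth cap. Estimate background from Cs outside known sites, hoping for under 1 to 2%, and drop reads with three or more unexpected retained Cs.
5. Start with calls requiring 50 reads, 10% methylation and a binomial test against background at 5% FDR, reproduced across replicates. Flag positions that mismatch heavily without bisulfite or differ between merged genes. Where expressed genes mix C and T at 20, 20a or 20b, a modified U (probably acp3U) can be misread as C, especially by TGIRT. Exclude these unless retention clearly exceeds what misreading would give, judged from T-only groups in the demethylated libraries.
6. Check known sites: 48 to 50 in many tRNAs, 38 in Asp-GTC and 72 in Cys and Thr. If they are missing, suspect strand or numbering.
7. For every site called at any time point, export tRNA, position, sample, C count, coverage and fraction from all samples. Low coverage should be NA, never zero.

You can then test time effects using beta-binomial regression in DSS, or edgeR's methylation workflow if that is more familiar. Without replicates, just describe trends. Plot conversion against time point before believing any change, and email the authors for their scripts meanwhile.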